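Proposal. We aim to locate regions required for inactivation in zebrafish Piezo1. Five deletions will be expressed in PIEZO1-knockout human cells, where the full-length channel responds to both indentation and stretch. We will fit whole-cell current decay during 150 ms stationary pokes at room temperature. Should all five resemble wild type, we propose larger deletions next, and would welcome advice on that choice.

Review. Contamination by native PIEZO1 current is the obvious concern, but the knockout host removes it. My concern is that the stimulus is defined by distance. A yielding specimen pushes back less the longer it is held, so a signal can decline without any shutoff of its own.

Your cells probably slacken enough to deactivate channels, which could conceal a deletion that worked. For the fish channel this is only a suspicion, and even for mammalian PIEZO1 laboratories report mixed results.

Because a wild-type poke time constant can accompany badly impaired inactivation, check these five before cutting further. Use cell-attached pressure clamp with 500 ms steps to about −80 mmHg, and compare peak-to-end current ratios near saturation with zebrafish wild type. Then measure how much a 500 ms submaximal prepulse reduces a saturating response, since inactivated channels resist reopening. Call a region dispensable under stretch only if both tests match.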